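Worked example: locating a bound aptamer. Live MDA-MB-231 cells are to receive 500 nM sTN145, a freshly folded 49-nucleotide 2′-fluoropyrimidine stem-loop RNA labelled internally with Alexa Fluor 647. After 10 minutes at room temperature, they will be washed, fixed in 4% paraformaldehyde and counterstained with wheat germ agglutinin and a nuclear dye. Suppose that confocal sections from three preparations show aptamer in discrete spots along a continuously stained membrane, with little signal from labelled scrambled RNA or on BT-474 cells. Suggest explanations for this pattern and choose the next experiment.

Let's start with what the microscope sees, which is Alexa Fluor 647 that survived washing and fixation. Spots could represent a clustered target, early endocytic pits, membrane folds or stuck aggregates. Folds should also brighten the wheat germ agglutinin signal, so we can check the ratio between channels. Ten minutes at room temperature allows little uptake, although confocal sections cannot distinguish the surface from vesicles just beneath it.

What would we see without specific recognition? Sticky dye or RNA should also give signal with the scrambled sequence, assuming comparable labelling, and aggregates peculiar to sTN145 should also settle on BT-474. Both controls are dim, so these explanations are unlikely.

Could the internal dye disturb such a short fold? It could lower affinity, but serious damage would most likely abolish binding. To explain our result, it would have to create a new preference that depends on both sequence and cell type. Retained recognition is much the simpler reading.

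We should also ask whether the spots formed during processing, since paraformaldehyde leaves some membrane molecules mobile and the lectin is multivalent. However, the aptamer is nominally monovalent, no secondary antibody is present, and the lectin arrives after fixation and stains continuously. Some sharpening of spots is possible, but wholesale patching is unlikely.

Our best reading is therefore selective binding to a surface target concentrated in clusters or membrane domains, possibly including sites of early uptake. Next we should run a pulse-chase: bind as before, wash, and image live cells immediately and over about an hour at 37 °C with an endosomal or lysosomal marker, including a sample competed with excess unlabelled sTN145. The first frame tells us whether spots exist without fixation, competition tests whether labelled and native aptamer share a site, and the chase shows whether the bound aptamer enters the cell.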